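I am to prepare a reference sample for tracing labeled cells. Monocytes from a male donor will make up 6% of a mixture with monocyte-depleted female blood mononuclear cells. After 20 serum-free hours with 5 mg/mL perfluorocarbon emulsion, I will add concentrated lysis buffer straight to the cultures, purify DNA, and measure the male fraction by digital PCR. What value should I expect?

A minority population spends a night on plastic before I measure its share. That makes me think of collection steps, which skew a mixture when some members are more easily left behind. Mouse neutrophils carrying platelets, for instance, are probably thrown out with unwanted cells during purification.

Overnight perfluorocarbon labeling can similarly leave measured CD11b+CD14+ monocytes at only 5–12% of their unlabeled frequency, despite scraping and good viability. They may stay on the plastic, or hide their CD14.

But the first explanation needs a harvest that leaves cells behind, and the second needs a surface stain. I have neither. Attached and floating cells are lysed together in their medium, and a Y chromosome counts whatever happens to CD14. I expect about 6%, and will run the extraction and PCR as written.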